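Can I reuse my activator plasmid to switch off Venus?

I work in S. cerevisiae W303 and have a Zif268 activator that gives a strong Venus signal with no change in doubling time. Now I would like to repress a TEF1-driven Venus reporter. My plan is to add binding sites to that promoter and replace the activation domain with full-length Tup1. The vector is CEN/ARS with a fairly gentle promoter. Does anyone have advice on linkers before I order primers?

Best answer: The part that matters is Tup1 going directly onto Zif268. That pairing can give plates with nothing pickable after more than a week, and a gentle promoter on CEN/ARS will not reliably protect you. Zif268's nine-base target occurs by chance dozens of times in yeast, so the fusion probably shuts down genes the cell needs. Your normal doubling time was measured with an activator and does not test that risk.

Order primers for TetR. With its 19-base operator, it carries Tup1 without the growth problem. Put TetR first, then a linker containing the SV40 nuclear localisation signal, then Tup1, all driven by the HAC1 promoter. Add four tet operators to TEF1, and use that reporter without repressor as your reference.

Expect repression on the order of a hundredfold, with a small bright minority that may have lost the plasmid. Adding 50 µM tetracycline should relight the population.

The evidence on growth is limited and does not condemn every zinc finger. If you still want to try yours, plate it alongside the TetR version.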